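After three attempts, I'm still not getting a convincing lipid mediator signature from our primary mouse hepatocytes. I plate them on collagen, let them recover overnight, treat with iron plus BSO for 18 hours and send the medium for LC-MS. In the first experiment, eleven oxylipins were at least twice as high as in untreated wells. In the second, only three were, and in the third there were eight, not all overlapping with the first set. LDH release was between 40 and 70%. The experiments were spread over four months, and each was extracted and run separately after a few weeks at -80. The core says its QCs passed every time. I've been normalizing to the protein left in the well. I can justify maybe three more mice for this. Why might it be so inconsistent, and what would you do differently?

My best bet is that you're sampling different stages of death, then magnifying the difference by normalizing to surviving protein. If protein tracks survival, 40% death inflates values about 1.7-fold and 70% about 3.3-fold, enough to create twofold hits by itself. Before using another mouse, recalculate per cells plated and compare log fold changes across runs without a cutoff, excluding analytes near the quantification limit. If the run with most hits had the least protein, be suspicious.

Next comes oxidation outside the cells. Iron can keep oxidizing serum and released lipids during culture, storage and extraction, which the core's QCs wouldn't catch. Include cell-free medium incubated with and without iron and BSO, plus untreated-cell medium spiked with iron at harvest. A rise with iron in the first implicates the medium, while a rise only in the second implicates handling. Collect on ice into about 50 µM BHT and 100 µM DTPA, spin, add deuterated standards and snap-freeze.

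Live cells also consume oxylipins supplied by serum, so some hits may just reflect dying cells clearing less. Call it release only when the concentration exceeds both untreated wells and matching cell-free medium.

Prep and batch variation probably add the rest. Match mice for sex, age and feeding, require about 85% viability, keep density constant and make the iron fresh. Treat without serum if tolerated, or stick to one lot.

I'd give all three mice the same design: untreated and iron plus BSO, each with and without 1 µM ferrostatin-1, harvested from separate triplicate wells at about 4, 8, 12 and 18 hours. Follow death with a dye such as propidium iodide alongside LDH, and normalize to sister wells taken at time zero. Submit each prep's last time point before death climbs steeply, extracted and run in one randomized batch. Do the isolations close together, and analyze paired log values with mouse as the replicate. Your signature is whatever is released in all three and shows a smaller fold rise with ferrostatin. Calculate that rise against ferrostatin alone, since it may lower basal prostaglandin output too.

Freeze the cell layers too. Much of the oxidized lipid stays esterified in membranes, so if the medium disappoints, you can measure oxidized phospholipids or total hydroxy fatty acids after hydrolysis without more mice.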